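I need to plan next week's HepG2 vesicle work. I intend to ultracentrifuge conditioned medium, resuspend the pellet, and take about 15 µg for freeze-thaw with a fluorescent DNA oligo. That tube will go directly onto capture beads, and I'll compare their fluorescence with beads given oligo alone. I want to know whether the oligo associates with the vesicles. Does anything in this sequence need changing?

My bead signal will come from oligo held on captured vesicles, plus whatever sticks directly, which my control covers. That signal nearly vanishes when a small HepG2 prep is ultracentrifuged after loading. But my only spin comes before the oligo is added. It can't strip off cargo or lose loaded vesicles, and I measure out my 15 µg afterward. Ultracentrifugation works for this initial isolation, so I have no reason to replace it. I'll pellet the medium, load the vesicles and read the beads as planned.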